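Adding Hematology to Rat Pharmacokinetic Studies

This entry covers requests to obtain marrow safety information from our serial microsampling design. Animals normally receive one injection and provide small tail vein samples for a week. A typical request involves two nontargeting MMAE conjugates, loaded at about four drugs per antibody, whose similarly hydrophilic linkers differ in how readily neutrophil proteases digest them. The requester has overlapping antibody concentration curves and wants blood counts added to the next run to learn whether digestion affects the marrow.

1. Extend dosing to days 1, 8, 15 and 22, at 10 mg/kg intravenously. Cleavage injury appears cumulative, so even frequent sampling after one injection can miss it. First-week counts seem mainly to reflect hydrophobicity.
2. Assign five or six rats to each conjugate and to vehicle, since smaller groups reveal only large effects.
3. Reserve blood volume for neutrophil and reticulocyte counts before dosing on days 8 and 22, and on day 29. The late difference between conjugates is the primary result, so trim early kinetic samples first.
4. Assay total antibody and free MMAE. Antibody exposure should match, although cleavage may raise free drug.
5. Continue unchanged if early counts are normal, as this is expected. Investigate binding and clearance if they differ sharply, and reduce the dose if both groups are severely depleted.
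6. Grade myeloid and erythroid cellularity in sternum and femur on day 29 to confirm that late divergence reflects marrow loss.
7. Plot early and late counts together. Support for this timing is limited, so each run should check it.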